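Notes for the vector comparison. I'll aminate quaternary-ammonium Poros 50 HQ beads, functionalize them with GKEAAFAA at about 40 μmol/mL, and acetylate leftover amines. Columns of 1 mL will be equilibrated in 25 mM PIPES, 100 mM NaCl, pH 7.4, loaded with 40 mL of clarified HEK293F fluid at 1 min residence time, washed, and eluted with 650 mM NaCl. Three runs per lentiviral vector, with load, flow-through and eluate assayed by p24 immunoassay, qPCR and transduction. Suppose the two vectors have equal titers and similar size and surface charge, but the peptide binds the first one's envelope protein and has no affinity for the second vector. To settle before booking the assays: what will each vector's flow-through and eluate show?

The support could capture vector by itself. A neutral, hydroxyl-coated bead would retain little, but Poros HQ is a strong anion exchanger. Acetylation caps primary and secondary amines and leaves the permanent quaternary ammonium charges intact. Lentiviral particles are negatively charged at pH 7.4, and loading at 100 mM NaCl followed by elution at 650 mM is essentially an anion-exchange protocol. The peptide, with roughly no net charge, is unlikely to mask this.

Before booking, I should add ligand-free aminated and acetylated beads as a control for both vectors, and preferably move the peptide to a neutral support. Only there would I expect the second vector to pass through cleanly.

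On the planned resin, both flow-throughs should be depleted of transducing units and vector genomes, although free p24 may pass through. Both eluates should contain substantial vector by all three assays. The peptide may shift the first vector's recovery somewhat, but both vectors will be captured, so this comparison cannot establish peptide specificity.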